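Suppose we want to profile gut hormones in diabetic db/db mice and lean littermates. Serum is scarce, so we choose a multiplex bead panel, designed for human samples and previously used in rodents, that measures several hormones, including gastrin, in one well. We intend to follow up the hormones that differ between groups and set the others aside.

Each bead's signal becomes a concentration through a curve made with kit standards. Over a narrow range, write the reading as R = b + kC, where C is the true concentration, b is background and k is the response to native mouse hormone. With equal backgrounds, the group difference is ΔR = kΔC.

A ΔR near zero therefore means that either ΔC or k is small. Previous use cannot decide which, since a human gastrin ELISA already used in mice reportedly misses a known elevation. Whether this panel does so needs testing.

To learn about k, we must supply a known ΔC. Spiked standard only tests the response to that standard. For gastrin, run about four Kcnq1 knockouts, whose fasting levels are raised, and four age-matched controls beside the study sera, all fasted and cold-handled alike. Require roughly the expected separation, and distinguishable twofold dilutions of one high serum down to normal. Other hormones need their own reference animals.

We set gastrin aside as unchanged only if its channel passes. Otherwise, we remeasure saved serum with a mouse-validated assay.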